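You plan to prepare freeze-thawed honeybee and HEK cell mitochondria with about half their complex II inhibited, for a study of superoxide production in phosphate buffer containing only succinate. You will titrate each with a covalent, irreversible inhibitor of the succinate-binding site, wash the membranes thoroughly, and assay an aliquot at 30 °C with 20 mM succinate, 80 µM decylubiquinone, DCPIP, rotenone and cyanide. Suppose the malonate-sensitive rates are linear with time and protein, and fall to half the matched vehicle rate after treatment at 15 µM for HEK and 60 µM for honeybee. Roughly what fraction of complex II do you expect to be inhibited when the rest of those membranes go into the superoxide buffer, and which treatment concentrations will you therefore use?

Your inhibitor is covalent and the membranes are washed, so each complex should be either permanently blocked or untouched. The question is whether halving the assay rate really counts blocked enzymes, given that the assay contains several things the superoxide buffer lacks.

Succinate at 20 mM would displace a reversible competitor, but it cannot displace a covalent adduct. It also activates complex II by replacing tightly bound oxaloacetate, helped by the warmth. That could matter, because oxaloacetate can shield sites during treatment and release them later. However, ongoing activation should produce accelerating traces, and yours are linear. Any rapidly activated enzyme is already counted, and your superoxide buffer supplies succinate too.

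Decylubiquinone partitions into membranes and may suit the bee and human enzymes differently. That changes the rate per surviving enzyme, which cancels against each matched vehicle. DCPIP can accept electrons from other sources, but malonate sensitivity removes most of that background, and linearity with protein argues against the dye limiting the rate.

Rotenone and cyanide alter the quinone pool's redox state, and cyanide can trap oxaloacetate, but treated and control samples receive both equally. Omitting them will change electron flow without changing which sites carry the adduct. Freeze-thawing gives substrate access and washing removes metabolites, but both aliquots share that history. Washing should also prevent further inactivation by free inhibitor.

The fourfold difference in dose is therefore no cause for alarm. Reactivity, competing binding sites or protection during treatment could each produce it, and your separate titrations already absorb those effects. Superoxide production itself need not halve, since it depends on how reduced the producing sites are.

I expect about half of complex II to remain inhibited in both preparations, and would use 15 µM for HEK and 60 µM for honeybee. I am quite confident in this, provided later batches keep the same protein concentration and treatment conditions as the titration.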